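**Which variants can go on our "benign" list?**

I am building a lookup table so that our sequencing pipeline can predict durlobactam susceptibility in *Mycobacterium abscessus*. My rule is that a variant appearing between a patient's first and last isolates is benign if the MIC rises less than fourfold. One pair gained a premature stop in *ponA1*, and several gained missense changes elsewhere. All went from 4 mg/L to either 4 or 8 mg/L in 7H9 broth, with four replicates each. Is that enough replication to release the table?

**Best answer**

The premature stop in *ponA1* stands out, especially beside an MIC measured only in broth. That gene encodes a penicillin-binding protein, and losing it can confer durlobactam resistance. In laboratory strains the agar MIC can climb more than sixteenfold while the broth MIC doubles at most. Other resistant mutants can look equally quiet in broth, so your missense labels are also unsupported. Further replicates will not help, and your pipeline could end up calling resistant isolates susceptible.

Base the labels on agar dilution, for every pair:

1. Pour Middlebrook 7H10 into 48-well plates, with a twofold durlobactam series from about 1 to at least 128 mg/L and wells without drug.
2. Bring each culture to an OD600 of 0.05 and spot 15 µL per well. Put the first isolate, last isolate and a susceptible reference in the same run.
3. Incubate for five days. A reasonable temperature is 37 °C, but validate it and your endpoint locally.
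4. Take the lowest concentration that prevents visible growth, having settled beforehand how to score haze and single colonies. The type strain should read about 8 mg/L.
5. Calculate last agar MIC divided by first agar MIC. A ratio of at least four, repeated independently, counts as reduced susceptibility. This is a working threshold and has no status as a clinical breakpoint.
6. Confirm from your genomes that shifted pairs are related. Where several variants arose together, record an association without assigning cause. An intact *ponA1* does not clear an isolate.

Until then, mark the stop as "suspected resistance, not excluded by broth testing" and leave the others unclassified.

The evidence is limited to one strain background and to 7H9 broth, with medium and reading time also differing between formats. Effects on β-lactam combinations and patient outcomes are unknown. Keep both MICs in your table so that you can see how the formats compare in your own isolates.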